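A biological label earns the word "specific" in a limited survey, and can pick out other cells when it is used elsewhere.

In the worm C. elegans, a gene placed under a germline-specific control sequence can also be active in the intestine. Possibly the gene's own introns attract intestinal regulators. Anyone trusting the control sequence's reputation might dismiss the gut's glow as background.

In zebrafish, a fluorescent reporter for pacemaker cells also lights the heart's outer covering. In one double mutant those outer cells accumulate, so pacemaker tissue seems to have expanded where it is missing. The mechanisms differ, but both labels reach further than advertised.

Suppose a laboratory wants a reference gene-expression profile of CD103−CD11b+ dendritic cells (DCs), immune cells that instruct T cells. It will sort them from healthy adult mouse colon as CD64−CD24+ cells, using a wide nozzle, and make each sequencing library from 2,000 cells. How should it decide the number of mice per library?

That arithmetic assumes that everything the label selects is the intended cell. If it isn't, yield is overestimated and another cell's properties enter the record. The counterpart of the worm's gut and the fish's outer layer is a colonic macrophage lacking CD64, the marker meant to remove it. Its abundant Il6 transcripts would be attributed to DCs in every replicate.

Around 30% of this sorting gate carries CD14, and that fraction contains both the macrophages and genuine DCs. Removing it would leave the reference incomplete. Instead, stain pilot mice for CD14 and CD26, reject CD14+CD26− cells, and collect CD14−CD26+ and CD14+CD26+ DCs separately. Divide 2,000 by the scarcer subset's sorted yield per mouse, and round up.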